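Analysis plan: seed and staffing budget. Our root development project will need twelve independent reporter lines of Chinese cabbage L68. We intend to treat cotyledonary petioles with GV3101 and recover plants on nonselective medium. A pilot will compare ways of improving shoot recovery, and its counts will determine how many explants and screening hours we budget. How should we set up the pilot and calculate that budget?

The pilot will compare seedlings germinated for 4–5 days on 50 µM tenoxicam with solvent controls, omitting the compound afterwards. We expect about 40% more total shoots, a partial recovery. Dosing during co-cultivation or shoot induction would give no gain. Because only about 2% of shoots are transgenic, extra shoots cannot be budgeted as extra lines. We will count at most one confirmed line per explant, calculate lines per inoculated explant, and divide twelve by that rate to estimate the explants required. We will adopt tenoxicam if its rate beats the control's.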